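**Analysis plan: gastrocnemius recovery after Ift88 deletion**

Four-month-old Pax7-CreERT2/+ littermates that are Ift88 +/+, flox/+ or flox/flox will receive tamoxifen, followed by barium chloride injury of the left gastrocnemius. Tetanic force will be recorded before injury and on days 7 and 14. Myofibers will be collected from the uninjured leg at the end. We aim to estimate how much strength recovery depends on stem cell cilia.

The customary analysis merges +/+ and flox/+ mice into one control group, but this would understate the knockout effect. Deleting one Ift88 allele in muscle stem cells can already reduce ciliation and repair. If heterozygotes supplied two thirds of our controls and had half the knockout deficit, we would lose a third of the difference, which would outweigh the benefit of the extra animals.

We will therefore proceed as follows.

1. Each force measurement will be divided by that animal's baseline.
2. The primary contrast will be flox/flox against +/+ alone on day 7, with day 14 secondary.
3. Group size will be 16(SD/difference)², using pilot values for those two genotypes, to give about 80% power at 5% significance.
4. Heterozygotes will be reported as a partial-loss group. Their deficit is not well established, so we will estimate its relative size as (wild type − heterozygote)/(wild type − knockout), for both force and percentage ciliation per mouse.

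The groups will remain separate even if heterozygotes do not differ significantly from wild type, since a small sample can easily miss a partial deficit.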